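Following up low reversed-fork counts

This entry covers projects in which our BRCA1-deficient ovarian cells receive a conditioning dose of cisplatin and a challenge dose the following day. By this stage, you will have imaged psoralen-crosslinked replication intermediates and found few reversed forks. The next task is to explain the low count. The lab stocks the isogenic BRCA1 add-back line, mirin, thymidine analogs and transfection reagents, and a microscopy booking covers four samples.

The customary follow-up is to add mirin and treat every recovered reversed fork as one saved from degradation. This can overstate both formation and loss. Conditioning can increase PRIMPOL repriming, and mirin reduces the resulting detectable gaps and may reroute forks into reversal. Recovery is therefore possible even when there was little to degrade.

1. Run fibers first, because they measure degradation independently. Match the microscopy treatments, labeling for 20 minutes with IdU and 60 minutes with CldU plus cisplatin. Measure IdU on two-color fibers, with and without mirin. Challenge alone should shorten tracts by about 30% in a mirin-sensitive way, which shows that the assay works.

2. Spend the booking on deficient and add-back cells, each with challenge alone or conditioning plus challenge. Omit mirin. Add-back cells retain their reversed forks, so their count reflects formation. Their adaptation is weaker, so repeat enough to detect a drop of several percentage points.

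3. Record internal daughter-arm gaps in all samples, excluding junction gaps, because repriming leaves its mark behind the fork. Gapped forks may roughly double. Verify gaps by S1 nuclease shortening of fibers. If any mirin-treated sample has fewer gaps, the inhibitor is acting beyond arm protection.

4. Test causation. PRIMPOL depletion should bring degradation back in conditioned deficient cells, and overexpression in add-back cells should raise gaps and lower reversal.

5. Interpret the assays together. Favor degradation when mirin rescues both low reversal and shortened tracts. Favor suppressed formation when tracts are intact, gaps increase and add-back cells lose reversal, even if mirin restores the count. With reversal percentages alone, write only "mirin-sensitive."

6. State the limits. Fibers overlook short resection, and this reasoning rests on few cell lines, so run the controls in each new one. Rerouting is a hypothesis, and mirin could instead be limiting gap enlargement.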